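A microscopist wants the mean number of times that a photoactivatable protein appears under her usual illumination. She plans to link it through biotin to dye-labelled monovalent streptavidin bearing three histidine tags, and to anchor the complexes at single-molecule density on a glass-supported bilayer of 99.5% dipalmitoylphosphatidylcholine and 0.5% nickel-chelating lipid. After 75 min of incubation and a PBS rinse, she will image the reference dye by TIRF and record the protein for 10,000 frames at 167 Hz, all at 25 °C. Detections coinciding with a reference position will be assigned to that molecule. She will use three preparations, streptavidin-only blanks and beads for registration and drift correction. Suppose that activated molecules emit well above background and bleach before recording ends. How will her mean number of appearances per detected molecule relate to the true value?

Counting appearances by position comes from work on molecules fixed to glass or embedded in polymer, and it relies on each staying put throughout the recording, here 60 seconds. On a fluid bilayer, with diffusion of roughly 1 µm²/s, a molecule would wander about 15 µm and its later appearances would be lost. Your bilayer, however, is almost pure DPPC, which melts near 41 °C. At 25 °C it is a gel, and 0.5% chelating lipid will not fluidise it. Diffusion is lower by many orders of magnitude, and attachment through three tags restrains the complex further. I would expect any movement to stay within a normal colocalisation radius, with the beads correcting stage drift.

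The method also needs a lasting anchor. A single histidine tag can release from nickel, but three must let go together, which is unlikely within a minute in PBS. The long incubation and rinse favour stably bound complexes, and biotin dissociation is negligible on this timescale. Monovalent streptavidin also limits each site to one protein.

Finally, stray detections could inflate the count, but at sparse density few will coincide with a reference position, and your streptavidin-only blanks measure that contribution. Proteins that never activate do not enter a mean taken per detected molecule.

Given bright emission and complete bleaching, the measured mean should closely match the true number of appearances per detected molecule under this illumination and buffer, at the 6 ms frame resolution. The plan is sound as it stands.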